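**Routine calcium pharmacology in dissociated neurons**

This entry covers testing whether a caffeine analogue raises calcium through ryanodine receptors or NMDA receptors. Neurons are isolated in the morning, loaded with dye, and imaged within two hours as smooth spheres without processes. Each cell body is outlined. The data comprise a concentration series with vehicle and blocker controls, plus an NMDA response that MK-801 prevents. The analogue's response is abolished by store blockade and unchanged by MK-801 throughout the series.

1. **Compare the outlines with the cells.** Somatic recordings can miss NMDA receptor influx when neurons have grown neurites, probably because calcium enters outside the measured region. These cells have no processes, so each outline contains the entire neuron and the ordinary analysis applies.

2. **Keep the existing regions.** Subtract background and calculate (F − F₀)/F₀, where F₀ is the resting signal. This reduces differences due to dye loading.

3. **Read the traces near one and five minutes.** A blocker may affect the plateau more clearly than the initial rise.

4. **Use the matched controls.** Fractional block equals 1 − (analogue with blocker − blocker alone)/(analogue − vehicle). The subtraction removes any shift caused by the blocker itself.

5. **Record the NMDA control.** It shows that these outlines detect receptor influx and that the MK-801 works.

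6. **Report the straightforward result.** In this preparation and concentration range, the rise depends on ryanodine-sensitive stores and has no detectable NMDA receptor component. That conclusion requires no additional masks or uptake assay.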